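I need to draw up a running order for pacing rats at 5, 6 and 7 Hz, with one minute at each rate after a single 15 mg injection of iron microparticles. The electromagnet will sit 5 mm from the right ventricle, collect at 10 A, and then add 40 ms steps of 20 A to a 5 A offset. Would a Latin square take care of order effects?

Balancing assumes that there will be a response to balance. With an offset, the loose pieces are always being drawn against their target, and pieces that cannot separate from a surface cannot land on it again. Such landings are probably what trigger these beats. The 5 A would help keep iron in the ventricle, but it reduces capture to almost nothing, so I'd wrongly mark every rate as unattainable.

I must remove the offset and live with washout, leaving the field off for the greater part of each cycle. Following 30–60 seconds of steady collection after injection, I'll start at 5 Hz with 20 A for 40 ms and a verified zero for 160 ms. Capture should last only about 4–20 seconds, so each rat gets one randomly assigned rate. The faster rates shorten the gap and will need piloting, also from a zero baseline.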